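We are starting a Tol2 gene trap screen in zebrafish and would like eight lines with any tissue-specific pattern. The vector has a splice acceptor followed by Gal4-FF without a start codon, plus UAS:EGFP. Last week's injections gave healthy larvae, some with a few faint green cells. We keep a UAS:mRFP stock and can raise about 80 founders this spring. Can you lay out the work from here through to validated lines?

Gal4 without a start codon is made only as a fusion, at a level set by the trapped gene. An attenuated activator probably falls below detection under those conditions, so your faint larvae are a warning. All 80 founders could yield nothing, and raising more is no reliable cure.

1. Rebuild with Gal4-VP16. Although it is toxic when overexpressed, even bright trap lines have shown no overt harm. Gal4-FF's good record comes from constructs where it has its own start codon.
2. Compare the two before raising fish, since the evidence covers just one backbone. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA.
3. Image all four groups at three days with the same settings. Larvae without transposase should be dark. With it, nearly all should have green cells, and 20–30% should be bright or broadly labeled. Retire Gal4-FF if it is visibly dimmer.
4. Raise the brightest 20–30%. At roughly seven Gal4-VP16 founders per line, eight lines need about 56, so your space leaves some margin. Update this from early crosses. No lines from N founders puts the 95% upper limit near 3/N per founder.
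5. Cross founders straight to UAS:mRFP. Keep offspring that are both green and red. Green alone indicates an enhancer trap, which may account for two in five candidates or more.
6. Identify each insertion by inverse PCR or 5′ RACE, and verify an in-frame fusion that segregates with fluorescence.
7. Measure wild-type transcript in homozygotes, because anything from almost none to about a third can persist.
8. Recross fading lines to the tester. EGFP can be silenced while Gal4 still works.

Expect to miss proteins with signal peptides. A 2A peptide might recover them, but that is untested and could remove the apparent bias toward insertions near gene starts.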